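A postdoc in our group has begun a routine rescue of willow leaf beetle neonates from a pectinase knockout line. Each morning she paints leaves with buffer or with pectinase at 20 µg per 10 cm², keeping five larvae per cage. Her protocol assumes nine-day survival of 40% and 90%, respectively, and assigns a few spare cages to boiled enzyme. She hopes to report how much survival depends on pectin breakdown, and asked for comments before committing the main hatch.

The main change is to make boiled enzyme a full-sized group and to add another receiving the same mass of serum albumin. She should expect both to survive better than the buffer group and worse than the active group. Although the dose adds perhaps 1% to the leaf's protein, the leaf's own supply is enclosed in walls that the knockouts struggle to degrade. Painted protein is freely available, so her present comparison risks counting nourishment as pectin breakdown.

All treatments should share a wetting agent, including a further group given galacturonic acid to find out whether the product feeds the larvae.

Intermediate groups make the experiment considerably larger. With p₁ and p₂ as the survival proportions being compared, 80% power at two-sided α = 0.05 requires n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² per group. Placing the protein controls at the midpoint of 65% requires about 40 larvae to distinguish them from active enzyme and 60 to distinguish them from buffer. She should try values on both sides, since 55% would raise the latter to 170. Caging adds a factor of 1 + (m−1)ρ. With m = 5 and an assumed within-cage correlation of 0.1, 60 becomes 84, or 17 cages per treatment.

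The midpoint is only a planning figure, as the evidence covers just one species, host plant and dose. Her spare cages would be well spent piloting the two controls on willow. Meanwhile, she should establish that the boiled preparation is inert and that active pectinase still functions in the wetting agent and after ingestion.

For the analysis, she should use a Cox model with a cage effect, reporting active versus boiled as the catalytic benefit and albumin versus buffer as the general protein benefit. Better survival on boiled enzyme than on albumin would call for checks on incomplete inactivation and contamination. Partial rescue by protein, with none by galacturonic acid, would point to the release of cell contents, though confirming that requires measuring uptake.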